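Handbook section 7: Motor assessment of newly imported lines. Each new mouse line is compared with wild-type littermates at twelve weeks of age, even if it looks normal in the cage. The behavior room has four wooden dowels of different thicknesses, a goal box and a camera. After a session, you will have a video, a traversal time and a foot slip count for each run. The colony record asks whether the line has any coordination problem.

1. Before interpreting numbers, score every run blind as walked (paws on top, belly clear), crawled (belly dragging or sides clasped) or failed (fall, jump or rescue). Impaired mice sometimes crawl at normal walking speed.
2. Calculate walks divided by attempts for each mouse. Include failures so that the worst performers count.
3. Compare walking success, times and slips on each dowel, because only the middle sizes, or only the narrowest, may separate genotypes.
4. Check crawled against walked times on the same dowel, because findings vary between labs and crawling may be slower in your line.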